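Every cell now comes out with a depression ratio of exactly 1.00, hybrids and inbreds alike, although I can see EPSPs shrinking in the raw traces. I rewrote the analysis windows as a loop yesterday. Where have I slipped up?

You are almost certainly dividing a measurement by itself. Most likely the loop uses the same bounds for the baseline and sound windows, or overwrites both results on each pass. In Python, also look for two names sharing one array, or lambdas that all pick up the final loop value.

For one cell, print the bounds, event count and mean EPSP on each pass, then the numerator and denominator just before dividing. Identical bounds mean faulty indexing. Different bounds with identical means suggest the event selection ignores them. If the means differ inside the loop, the fault is in storage or the division.

Store each result separately by window name, then check that cell against your old code or a hand measurement before rerunning everything analysed since the rewrite.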